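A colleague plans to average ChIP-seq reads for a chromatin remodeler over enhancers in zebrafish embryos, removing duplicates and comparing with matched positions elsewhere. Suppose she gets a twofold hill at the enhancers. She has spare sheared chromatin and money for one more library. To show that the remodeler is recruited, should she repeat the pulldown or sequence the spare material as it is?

She should sequence the spare chromatin as input, matching protocol and depth. Uneven starting chromatin mimics binding at some human and mouse sites. If her enhancers share that problem, a repeat would reproduce it, and her matched positions could miss it. She should plot both libraries at enhancers and controls, then compare non-duplicate ChIP reads per non-duplicate input read. Equal rises mean no detectable enrichment beyond input. An excess could still come from the pulldown itself, so she should rule out an input dip and claim recruitment only after independent confirmation or loss of enrichment in knockout embryos with the same antibody.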